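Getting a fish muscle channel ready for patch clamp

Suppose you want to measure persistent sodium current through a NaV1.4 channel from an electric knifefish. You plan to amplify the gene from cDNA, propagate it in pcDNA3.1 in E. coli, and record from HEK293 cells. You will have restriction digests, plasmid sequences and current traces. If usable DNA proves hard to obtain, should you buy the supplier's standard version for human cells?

The detail to notice is a NaV1.4 gene passing through E. coli in pcDNA3.1. In that setting, the genes of two poison frogs, Phyllobates terribilis and Dendrobates tinctorius, recombine even after human codon optimization. Recoding them as far as possible from the original DNA makes them stable, with functional channels. The explanation is still open, and human and Pitohui NaV1.4 apparently need no such treatment, so check whether your fish gene is affected.

1. Read the native sequence directly from cDNA PCR products, keeping bacteria out of your reference.
2. Raise about ten clones in your normal way and in a strain for unstable DNA at 30 °C. Run a stable plasmid with the same backbone in parallel.
3. Scale up, digest, and sequence in full every candidate with the right bands.
4. Act on the outcome. Keep a construct that is correct under normal growth. If it needs gentler growth, adopt that and verify each batch. If the control is also damaged, correct your strain or technique. Continue to redesign only if the fish construct alone fails both ways.
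5. Make as many synonymous base changes as possible, since the standard optimized product could leave you paying twice. No particular algorithm or percentage is established. It is reasonable, though untested, to move away from any failed sequence and avoid repeats, promoter-like motifs, extreme GC content and runs of rare codons.
6. Check that the protein is unchanged, and tell the supplier to disable automatic optimization.
7. Clone the synthetic gene and repeat the stability screen.
8. Test function against mock-transfected cells. A workable mix per 35-mm well is 2.1 µg channel plasmid, 0.45 µg EGFP and 0.45 µg SV40 T antigen.

Success in fish is not assured, and a low-copy vector is a fair alternative, especially if native codons or RNA regulation matter. For a study of current alone, order the divergent version if gentle growth fails.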